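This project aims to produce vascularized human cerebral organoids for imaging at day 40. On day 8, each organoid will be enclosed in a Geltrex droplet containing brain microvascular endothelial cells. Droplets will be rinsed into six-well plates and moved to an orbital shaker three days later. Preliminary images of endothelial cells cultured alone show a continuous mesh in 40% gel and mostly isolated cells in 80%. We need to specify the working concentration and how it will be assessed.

Vessels on these organoids form from cells that reach the tissue as the droplet degrades and the organoid expands. The gel is a temporary carrier, so isolated cells in a gel-only image do not rule a concentration out. The carrier must also withstand collection and shaking, and droplets already break easily at 60%.

Our working concentration will therefore be 80%. For each organoid, we will mix 20 µL of Geltrex on ice with 5 µL of cells at 10 million per mL, embed, and allow 30 minutes at 37°C for setting.

Evidence for the exact threshold is limited, so we will check our lot at 70%, 80% and 90%, holding cells at 2,000 per µL of final mixture. Every group will contain organoids and undergo the full transfers and shaking. We will report intact droplets as a fraction of those made, droplet area over time, and CD31-positive coverage, junction density and free ends on the organoids. Sections will establish ingrowth. We will dilute below 80% only if its organoid networks are inadequate and the softer droplets survive.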